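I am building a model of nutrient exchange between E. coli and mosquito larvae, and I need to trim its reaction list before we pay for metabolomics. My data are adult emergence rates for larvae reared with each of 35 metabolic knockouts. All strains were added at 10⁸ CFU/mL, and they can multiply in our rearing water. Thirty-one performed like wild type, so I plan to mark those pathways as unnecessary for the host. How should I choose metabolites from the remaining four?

First repeat all 35 knockouts and wild type from about 10³ CFU/mL, checking that wild type still supports reliable development. Your trimming could discard important pathways, because 10⁸ CFU/mL can conceal a defect completely, probably by feeding larvae nutrients made in the culture broth. Use equal rations, and count bacteria in water and washed larvae. Choose metabolites from pathways whose loss impairs development despite normal counts, once complementation confirms them. Keep the existing data as your rescue comparison. Concealment is documented for very few mutants, so let your two doses show where it applies.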